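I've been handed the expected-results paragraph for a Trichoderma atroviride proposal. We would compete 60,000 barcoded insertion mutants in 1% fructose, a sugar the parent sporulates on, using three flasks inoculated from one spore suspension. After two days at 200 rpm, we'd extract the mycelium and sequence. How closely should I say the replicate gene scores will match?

A shared inoculum only makes the beginnings alike. After that, these organisms lengthen and interconnect, and shaking can't reshuffle what is tied together. Small accidents in any such population may grow into large, unrepeatable differences.

Each flask would probably favour its own lucky germlings. I can't derive a number from that, but the working figure for this fungus in liquid is a correlation of about 0.1. I'd be promising a fitness map and delivering mostly scatter.

I'll recommend that we propose agar cultures and count barcodes in the newly produced conidia, quoting roughly 0.6 as a provisional expectation. We'll reserve some fresh inoculum as the reference, incubate for about 84 hours at 28 °C, and mix each replicate's spores before extraction. Matched 1% glucose plates will let us tell fructose defects from a general failure to sporulate.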